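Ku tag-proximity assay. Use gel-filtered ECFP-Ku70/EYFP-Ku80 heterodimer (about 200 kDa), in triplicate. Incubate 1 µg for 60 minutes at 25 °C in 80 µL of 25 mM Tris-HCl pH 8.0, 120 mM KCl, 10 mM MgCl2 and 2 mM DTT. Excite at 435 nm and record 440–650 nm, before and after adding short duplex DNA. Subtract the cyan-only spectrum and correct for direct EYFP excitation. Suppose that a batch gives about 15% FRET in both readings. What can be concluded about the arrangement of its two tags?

One microgram of a 200 kDa heterodimer is 5 pmol, or about 60 nM in 80 µL. Molecules are therefore roughly 300 nm apart, against a Förster radius near 5 nm. Even diffusion-limited encounters would occur only about 100 times per second, while the donor stays excited for roughly 3 ns. Fewer than one excitation in a million would coincide with a collision, far short of 15%.

Persistent association could bring different heterodimers together, but gel filtration removes existing aggregates, and an hour in this mild, reducing buffer is unlikely to regenerate many. The fluorescent proteins self-associate only at around 0.1 mM, over a thousand times this concentration. DNA could load neighbouring Ku molecules, but the signal is present beforehand and does not rise.

The result therefore supports energy transfer between the two tags within one heterodimer. Taking 15% as the efficiency, the apparent separation is 5 nm × (0.85/0.15)^(1/6), or roughly 6.5 to 7 nm. This is an average that assumes freely rotating tags and fully matured acceptors, so it does not define a fixed geometry. Adding DNA causes no detectable change in that arrangement, although the unchanged signal neither demonstrates binding nor excludes movement elsewhere in Ku.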